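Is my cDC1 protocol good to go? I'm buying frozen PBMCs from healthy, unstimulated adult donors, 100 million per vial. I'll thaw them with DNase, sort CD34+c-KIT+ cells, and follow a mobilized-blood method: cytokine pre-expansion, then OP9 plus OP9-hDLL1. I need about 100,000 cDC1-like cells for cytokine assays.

Best answer: You're applying a method outside the cell source it was designed for. Similar-looking populations can need different support, so the growth you're counting on may never come.

Your vials are non-mobilized and hold only around 15,000 progenitors each. These can fail to expand without feeders and do poorly on OP9-only stroma, so you could use up a vial and miss your target.

Plate them straight after sorting, at 1,000 per well with cytokines, onto 2,250 human bone marrow mesenchymal stromal cells plus 750 OP9-hDLL1, both irradiated and seeded the previous day. The marrow cells probably supply what's lacking. You may get about 100-fold expansion, ten times or so the OP9/OP9-hDLL1 yield, with a bigger cDC1-like fraction. Mileage varies between labs, so divide your first vial between the two feeder mixes and count the cells in your actual gate before ordering more.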